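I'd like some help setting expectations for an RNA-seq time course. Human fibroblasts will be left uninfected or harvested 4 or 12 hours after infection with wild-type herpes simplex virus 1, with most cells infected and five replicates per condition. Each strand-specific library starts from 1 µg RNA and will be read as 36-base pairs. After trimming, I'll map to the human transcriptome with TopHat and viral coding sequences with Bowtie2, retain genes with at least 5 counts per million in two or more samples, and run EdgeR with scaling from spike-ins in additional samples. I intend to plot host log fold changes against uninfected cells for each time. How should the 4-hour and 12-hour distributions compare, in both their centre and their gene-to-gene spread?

Let's draw an axis of log fold change and ask what moves each host transcript along it. The viral nuclease vhs arrives with the virion and starts degrading mRNA, while host transcription is progressively suppressed. By 4 hours those processes have had limited time to act. By 12 hours their effects have accumulated, and viral messages make up much of the mRNA pool.

If every transcript were lost equally, we would simply slide the curve left. But transcripts differ in vhs susceptibility, natural half-life and continuing synthesis, and differences in loss rate compound with time. Meanwhile, some antiviral and stress genes are induced, and failed termination can send transcription into downstream genes, raising their counts without producing functional messages. So we should stretch the curve as we move it.

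Could normalisation hide the shift? Equal RNA input and default edgeR scaling would pull the typical host gene towards zero. Our spike-ins address that, provided the additional samples match each condition and their factors are not overwritten by TMM. Spiking per microgram gives abundance relative to total RNA, but that is mostly stable ribosomal RNA, so the difference from per-cell scaling is unlikely to erase a severalfold fall. We will also have fewer host reads at 12 hours, adding scatter among weak genes. That should matter little for well-expressed genes, and our filter retains strongly depleted ones because they pass in uninfected samples.

We should therefore draw the 4-hour distribution as relatively narrow, centred near or modestly below zero, with a small induced tail. The 12-hour distribution should be both clearly lower and substantially broader. As rough estimates, the centres might lie between 0 and −1 log2 units at 4 hours and between −2 and −4 at 12 hours, when some genes will have fallen by tens of times or more while a minority hold steady or rise.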